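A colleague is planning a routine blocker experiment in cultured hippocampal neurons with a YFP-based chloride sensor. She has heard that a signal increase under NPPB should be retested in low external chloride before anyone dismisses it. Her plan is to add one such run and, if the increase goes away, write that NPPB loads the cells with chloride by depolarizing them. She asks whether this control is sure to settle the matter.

No. It tests whether the increase depends on external chloride, which can justify "probably chloride" but cannot establish her mechanism. She should still run it. NPPB raises baseline signal in these neurons while shrinking evoked responses, and writing that off as an artifact risks losing a real effect. The increase goes away when bath chloride is low, but the backing for this amounts to a few cells in which pH was not tracked.

She should begin with 4 minutes or more in matched vehicle, then give 40 or 100 μM NPPB by itself. Any stimulus should wait 3–4 minutes for the trace to level off. Next she should repeat the sequence with 147.5 mM sodium gluconate and 2.8 mM potassium gluconate in place of NaCl and KCl. Keeping 2 mM calcium chloride and 2 mM magnesium chloride leaves 8 mM chloride outside.

An increase that survives this change should send her to pH and optical controls, because NPPB is a protonophore and YFP also dims in acid. To interpret evoked responses, she should add current clamp recordings and look for a shifted resting potential or a weaker agonist depolarization.

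The part of her plan that needs changing is the phrase "by depolarizing them." NPPB does depolarize these cells, by roughly 10 mV, and that could draw chloride through unblocked pathways. Yet weakened extrusion with continuing influx would also give an increase that needs external chloride. Measuring voltage does not choose between the two. She would have to image under gramicidin voltage clamp before making that claim.

My recommendation is to go ahead with the added run, expecting the increase to go away. When it does, she should leave out the mechanism and write, "NPPB produces a baseline increase that depends on external chloride and probably reflects higher intracellular chloride."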